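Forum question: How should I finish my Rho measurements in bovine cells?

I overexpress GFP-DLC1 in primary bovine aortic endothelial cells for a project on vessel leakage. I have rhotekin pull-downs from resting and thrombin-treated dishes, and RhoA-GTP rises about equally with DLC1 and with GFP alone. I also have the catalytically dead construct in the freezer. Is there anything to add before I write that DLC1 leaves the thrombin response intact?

Best answer: Image the basal membrane first. DLC1 can block Rho activation there without lowering total RhoA-GTP, so your lysates could give a false negative. Coexpress dT-2xrGBD, a sensor that relocates to endogenous active Rho, with GFP, DLC1 or the dead mutant. Using total internal reflection fluorescence (TIRF) microscopy, record every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Divide each cell's background-subtracted footprint intensity by its prestimulus mean. If DLC1 flattens the trace while both controls rise, your unchanged blots support local inhibition.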